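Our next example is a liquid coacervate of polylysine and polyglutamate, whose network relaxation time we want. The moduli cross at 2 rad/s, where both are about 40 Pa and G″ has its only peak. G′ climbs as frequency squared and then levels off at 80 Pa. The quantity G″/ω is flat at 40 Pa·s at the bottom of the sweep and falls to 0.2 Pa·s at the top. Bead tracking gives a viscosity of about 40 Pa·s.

Before we read a time off the crossing, remember when that would be unsafe. A condensate can have a fast conformational mode alongside its slow network mode. If the fast one contributes more than around a quarter as much viscosity, the inverse crossing frequency ends up nearer the fast time.

So look at where the viscosity is in this sample. We start with 40 pascal seconds, and the beads agree, so there is no sign of anything slower hiding below our sweep. After one simple relaxation, only 0.2 remains. All faster motions together therefore contribute about half a percent at most, far short of a quarter. The shape tells the same story, because the curves cross at the peak of G″ and at half the plateau of G′, just as they should for one Maxwell mode.

We can go ahead with the standard estimate, and there is no need for a more elaborate model. The reciprocal of 2 radians per second gives a network relaxation time of half a second.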